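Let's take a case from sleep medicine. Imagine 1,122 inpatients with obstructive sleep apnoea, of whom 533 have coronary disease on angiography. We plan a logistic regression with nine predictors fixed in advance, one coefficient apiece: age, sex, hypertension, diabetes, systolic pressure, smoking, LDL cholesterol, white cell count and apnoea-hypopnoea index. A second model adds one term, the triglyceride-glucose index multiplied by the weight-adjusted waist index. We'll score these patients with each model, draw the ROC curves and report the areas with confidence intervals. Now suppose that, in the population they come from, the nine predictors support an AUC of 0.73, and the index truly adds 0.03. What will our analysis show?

We should first ask whether scoring the same patients we used for fitting will flatter the models. A regression does fit some noise, and the amount depends on how many coefficients it estimates relative to the information available. Here we have 533 patients with coronary disease and 589 without, for at most ten predictor coefficients, or more than 50 events per coefficient. The predictors were fixed in advance, so there is no hidden search through variables or cut-points. Under these conditions we expect the apparent AUC to exceed performance in new patients by roughly 0.01 or less.

The comparison between models is affected even less. Both share the optimism from the nine original predictors, and the index costs just one more coefficient, even though it is calculated from several measurements. Fitting one useless term would typically raise the apparent AUC by about 0.001 or less, which is far below a true gain of 0.03. Overfitting will not change our conclusion.

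Next we consider sampling error. With groups of this size, each AUC has a standard error of roughly 0.015, giving a 95% confidence interval of about 0.03 on either side. The two intervals will therefore overlap, but that does not mean the models are indistinguishable. Because both score the same patients, their errors are strongly correlated, and the paired difference is more precise, with a standard error of roughly 0.008. A likelihood ratio test of the added term should be clearly significant.

We should therefore find an AUC near 0.73 for the nine predictors, with an interval of roughly 0.70 to 0.76, and near 0.76 with the index, with an interval of roughly 0.73 to 0.79. Our analysis will show a modest, real improvement of about 0.03, close to the population value.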